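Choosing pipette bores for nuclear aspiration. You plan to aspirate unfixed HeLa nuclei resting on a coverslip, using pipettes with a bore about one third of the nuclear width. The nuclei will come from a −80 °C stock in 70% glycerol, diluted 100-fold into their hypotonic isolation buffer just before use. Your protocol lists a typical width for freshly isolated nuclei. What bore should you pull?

Measure about 20 thawed nuclei by brightfield in the aspiration buffer before pulling anything. Shortly after dilution, HeLa nuclei stored this way sit on glass about a quarter narrower and a third shorter than fresh ones, so the listed width would give you oversized bores. Take widths at five minutes and again at one to two hours, since later recovery is an open question. Compare stiffness only between nuclei sharing a storage history and buffer. Pull your bores to one third of the width measured at the time you will aspirate.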